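Anyone genotyping by DNA melting might assume that a mismatch under a primer's tolerant 5′ end is harmless. Sometimes, though, it makes an individual with two different alleles resemble one with only the well-matched allele. The mismatched chromosome is there in full, but probably gets copied less efficiently.

A botanist cloning transcripts can be similarly misled. A gene with duplicated first exons makes two messages, and one primer favours the rarer, which wins in every replicate. Change the primer and the majority can reverse. In both cases, the reaction's preference passes for a property of the organism.

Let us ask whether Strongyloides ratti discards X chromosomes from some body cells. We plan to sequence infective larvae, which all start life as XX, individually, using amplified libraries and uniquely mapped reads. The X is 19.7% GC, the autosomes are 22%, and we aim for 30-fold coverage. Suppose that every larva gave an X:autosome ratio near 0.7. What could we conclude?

We would be comparing two templates after amplification, when the less readily copied one may have fallen behind. The X corresponds to the mismatched allele or the neglected transcript, and the autosomes to their favoured partners. Taken literally, 0.7 says that 60% of cells have lost an X. Agreement among larvae is no comfort, since bias repeats too.

We could not conclude that anything was discarded. Ordinary XX larvae can give about 0.68, enough to make females look mostly male. The probable reason is the X's extra AT, so moving a primer won't help. Other laboratories' results are mixed, and you must find your own baseline. Take female DNA whose X dosage you have confirmed independently, dilute it to a single larva's input, and make replicate libraries with the same polymerase, cycles, platform and filters. Divide each larva's ratio by theirs, and pursue chromosome loss only if the result falls clearly below 1.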